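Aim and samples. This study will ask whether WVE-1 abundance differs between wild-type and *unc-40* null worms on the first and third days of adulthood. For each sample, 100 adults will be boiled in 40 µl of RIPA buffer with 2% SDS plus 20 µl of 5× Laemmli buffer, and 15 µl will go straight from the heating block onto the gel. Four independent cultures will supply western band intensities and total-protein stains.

Analysis. We will divide each WVE-1 band by its lane's total-protein signal and compare genotypes directly at each age. Such comparisons can mislead when detergent-free homogenates are cleared first, because even a slow spin removes different shares of WVE-1 from these strains. Here the animals are boiled whole in SDS and loaded without centrifugation, so each lane represents the total and no pellet check is needed. We will report the mutant-to-wild-type ratio for each age, with a confidence interval across cultures, and interpret it as relative abundance.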